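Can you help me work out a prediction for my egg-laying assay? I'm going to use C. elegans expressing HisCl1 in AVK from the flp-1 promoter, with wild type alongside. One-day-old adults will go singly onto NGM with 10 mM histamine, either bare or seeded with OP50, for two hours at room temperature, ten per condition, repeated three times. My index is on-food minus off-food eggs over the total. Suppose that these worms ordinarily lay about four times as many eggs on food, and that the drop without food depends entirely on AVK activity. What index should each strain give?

I'll follow the eggs from the uterus to the count. A one-day-old adult carries roughly ten to fifteen eggs and lays perhaps four to eight an hour on food. Wild type should be essentially unaffected by 10 mM histamine, so I might see twelve eggs on food and three off it. In the transgenic, histamine opens HisCl1 and silences AVK, which on your assumption removes the whole brake on laying without food.

My first question is whether eggs get held back before silencing takes hold, particularly on bare plates, where worms pump less. Histamine at this concentration generally acts within minutes and does not need food for delivery. Even with ten minutes at the ordinary quarter rate, the off-food total would be about 94% of the on-food total, giving an index near 0.03. The delay would have to approach an hour to push that above 0.2.

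Next, could unfed worms run short of eggs even with the brake released? Food withdrawal eventually slows egg production, but these animals start well fed, and the stored eggs plus oocytes already maturing should cover most or all of two hours' laying. Any shortfall should be small.

Once laid, the eggs will not normally hatch within two hours, so they stay countable. Some could go missing if a worm crawls up the wall of a bare plate, but a third of the off-food total would have to be lost to produce an index of 0.2. Checking that each worm is still on the agar takes care of that.

So I expect wild type to give (4 − 1)/(4 + 1), or about 0.6, and the AVK-silenced strain to give about zero, perhaps slightly above, because its off-food laying rises to match its on-food laying.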